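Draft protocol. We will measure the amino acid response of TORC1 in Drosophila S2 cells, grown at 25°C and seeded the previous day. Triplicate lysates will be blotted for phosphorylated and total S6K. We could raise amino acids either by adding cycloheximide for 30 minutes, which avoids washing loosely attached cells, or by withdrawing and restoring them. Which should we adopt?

Comments. The first option creates its stimulus by shutting down a process on which much else depends. When a treatment moves two things that govern one readout, their effects arrive merged. In neurons, for example, gadolinium blocks a sodium leak and probably an unidentified opposing current too, making the leak look small.

Here the error would probably run upward, because stopping synthesis could remove a restraint on TORC1 just as amino acids accumulate. We would think the cells more responsive than they are.

In human cells, cycloheximide depletes NPRL2, part of the inhibitory GATOR1 complex, with a half-life around 15 minutes for tagged, overexpressed protein. Its responsibility for the activation is unproven. Flies have GATOR1 too, so similar loss is worth suspecting, and the second option is preferable.

1. Try 50 minutes without amino acids, using dialyzed serum, and adjust this mammalian timing as needed.
2. Restore the normal mixture, including glutamine, for 10 minutes, and compare with mock-treated starved wells.
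3. If cycloheximide proves necessary, measure endogenously tagged Nprl2, amino acids and phosphorylation at 0, 5, 10, 15 and 30 minutes.
4. Unless both rises precede any Nprl2 loss, report only a response to translation inhibition.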